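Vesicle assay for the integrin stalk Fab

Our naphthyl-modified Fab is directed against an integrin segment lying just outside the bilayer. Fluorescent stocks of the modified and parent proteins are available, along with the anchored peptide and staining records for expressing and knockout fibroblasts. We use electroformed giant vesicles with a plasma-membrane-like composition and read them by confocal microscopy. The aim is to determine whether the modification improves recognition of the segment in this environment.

1. Build a polymer coat into the membrane. The default is 38.8 mol% POPC, 38.8 mol% cholesterol, 19.4 mol% sphingomyelin and 3 mol% DSPE-PEG2000, with a trace of POPC exchanged for dye. Realistic lipids alone can capture aromatic conjugates that ignore knockout cells. Cholesterol adds to the problem, probably because its small headgroup leaves hydrophobic sites open. PEG stands in for the glycocalyx thought to protect cells.

2. Calibrate the coat without peptide. This is the decisive step, because any binding here would later be mistaken for recognition. Cover 0 to 5 mol% PEG-lipid, holding the remaining lipids at 2:2:1. Incubate with the stickiest conjugate in use at assay concentration, such as 250 nM for 15 minutes.

3. Score no fewer than 20 vesicles per condition as equatorial membrane intensity over background. This puts undetectable binding at 1.

4. Settle on the lowest PEG content that gives parent-Fab background. Redo this for every composition, since cholesterol-rich membranes may need 2–3 mol% and plain POPC about 5 mol%.

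5. Introduce the integrin peptide while the lipids are still in organic solvent, initially at 1:250 peptide to lipid, so that it incorporates during electroformation.

6. Apply both proteins to coated vesicles bearing the epitope, no peptide, or a mutant with essential binding residues changed to alanine. Signal confined to the epitope demonstrates specificity. Check that the two fibroblast lines agree.

7. Run PEGylated POPC with epitope as a positive control. The parent can bind here while failing on cholesterol-rich vesicles, whose thickness and stiffness probably hide the segment. Do not discard a preparation for that reason alone.

8. Leave PEG out when intrinsic lipid affinity is the question, since it would mask the answer. It may also be dispensable where bare blanks already read low, as with 2:1 POPC:sphingomyelin.

These amounts have not been widely validated, so let your own blanks decide. Agreement with fibroblasts proves neither the glycocalyx explanation nor equal affinity.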